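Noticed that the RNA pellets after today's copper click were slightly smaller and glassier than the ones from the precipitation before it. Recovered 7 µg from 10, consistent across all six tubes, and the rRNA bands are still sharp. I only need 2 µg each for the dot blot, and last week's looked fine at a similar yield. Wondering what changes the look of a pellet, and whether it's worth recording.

Nothing here suggests a problem, so go ahead with the dot blot. Recovering 70% after a click and precipitation is ordinary, and sharp rRNA bands and agreement across six tubes are reassuring. You have enough for three dots from each.

A pellet's appearance depends heavily on what comes down with the RNA and how dry it is. Salt and carrier tend to make it bigger and whiter, while cleaner RNA is often translucent and turns glassy as the ethanol evaporates. The alcohol matters too, with isopropanol usually giving glassier pellets than ethanol. Yours had 30% less RNA and came out of a different mixture, which is plenty to explain the change.

It's worth one line in your notebook, such as "Post-click pellets slightly smaller and glassier, 7 of 10 µg recovered in all six, rRNA sharp." Add the salt, alcohol and drying time if they differed between precipitations, so you have a baseline for later runs.

Glassy pellets are easy to lose and can be slow to dissolve when overdried. Next time, spin with the hinges facing outward so you know where to look, and air-dry for only about five minutes. If you want them easier to see, 10 to 20 µg of glycogen will help.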